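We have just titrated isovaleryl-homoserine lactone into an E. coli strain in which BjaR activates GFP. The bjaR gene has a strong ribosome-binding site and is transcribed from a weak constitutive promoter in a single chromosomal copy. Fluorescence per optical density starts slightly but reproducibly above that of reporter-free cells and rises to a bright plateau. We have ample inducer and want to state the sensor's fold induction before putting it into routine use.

Measured signal is autofluorescence plus reporter output, so subtracting the reporter-free value leaves a curve running from baseline b to plateau a. Excess activator can inflate b and depress a when a strong promoter on a high-copy plasmid supplies it. Your single, weakly transcribed copy gives no reason to expect that excess, and weakening translation could reduce output. Keep the strain. Fit S = b + (a − b)c^h/(EC50^h + c^h), with dose c, midpoint EC50 and Hill coefficient h, and report a/b with its uncertainty.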